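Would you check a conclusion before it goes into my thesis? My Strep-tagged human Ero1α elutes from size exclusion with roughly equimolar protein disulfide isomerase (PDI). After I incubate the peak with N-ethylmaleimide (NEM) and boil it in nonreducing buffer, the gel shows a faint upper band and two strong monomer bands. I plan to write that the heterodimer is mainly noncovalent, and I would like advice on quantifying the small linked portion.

Hold that conclusion, because a mostly covalent complex can give this pattern. PDI's resolving cysteine apparently remains protected from NEM, then severs the disulfide as the proteins unfold. Heavier blocking is unlikely to help.

Purify the complex with Cys400-to-alanine PDI and run it beside wild type, checking that their upper bands align. For equal loads, calculate 1 − (nonreduced monomer ÷ reduced monomer). A jump toward complete linkage implicates Cys400. Present your wild-type figure as a floor, accompanied by the equimolar stoichiometry and the mutant figure, which may exceed natural occupancy.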